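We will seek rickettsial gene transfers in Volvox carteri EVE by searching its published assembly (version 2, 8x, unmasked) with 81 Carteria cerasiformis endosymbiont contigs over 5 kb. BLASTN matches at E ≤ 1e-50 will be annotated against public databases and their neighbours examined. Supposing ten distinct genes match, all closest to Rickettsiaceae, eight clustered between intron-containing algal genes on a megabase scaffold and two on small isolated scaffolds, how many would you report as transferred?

The natural reading is that the eight clustered genes are transfers. They have strong matches, their closest relatives are Rickettsiaceae, and they lie between intron-containing algal genes on a long nuclear scaffold.

Bacterial DNA in the sequenced material could undo that reading, but it would have to be assembled into the right place. Contaminant reads usually form their own contigs, because they lack overlaps and mate-pair links with host DNA. Putting a bacterial block inside a megabase algal scaffold would require false joins on both sides, which is unlikely in an 8x paired-read assembly. The clustering is also what insertion of a single piece of endosymbiont DNA would produce. The two genes on small isolated scaffolds have no such support, since contaminants and unplaced nuclear fragments would both look like that.

I would report eight genes as transferred, quite possibly in one event, and list the other two as unplaced candidates. PCR across the algal–bacterial junctions would be the routine confirmation, but the assembly evidence already supports a count of eight.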